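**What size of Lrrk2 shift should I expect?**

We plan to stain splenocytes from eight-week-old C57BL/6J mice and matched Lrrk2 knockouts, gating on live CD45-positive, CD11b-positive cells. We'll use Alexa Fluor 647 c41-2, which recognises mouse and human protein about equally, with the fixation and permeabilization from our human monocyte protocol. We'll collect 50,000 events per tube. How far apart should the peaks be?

**Best answer**

Notice that your evidence for the assay's sensitivity all comes from a different kind of sample. Every assay has a floor, and conditions that lift a strong responder above it can leave a weaker one indistinguishable from nothing. People who stain hydrogenase enzymes in gels run into this. The little hydrogen in an anaerobic chamber reveals some forms but misses even major ones, which probably need more.

Human monocytes are your easily revealed form. Equal antibody binding doesn't mean equal amounts of protein, and cultured mouse macrophages contain roughly five times less LRRK2 than human ones. Your peaks may barely separate, or not at all, tempting you to blame the clone or declare the cells negative.

The evidence is limited, but the probable explanation is that endogenous mouse Lrrk2 is too scarce to resolve this way, so another antibody may do no better. Order BAC transgenics now, alongside the knockouts. JAX 012466 overexpresses unmutated mouse Lrrk2 from its native promoter, giving approximately human levels in macrophages and a resolvable myeloid signal. Pick the antibody concentration that best separates transgenics from knockouts, and include a few nontransgenic littermates to see whether native protein registers. Quantify transgenic minus knockout median fluorescence, and report it as overexpression.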